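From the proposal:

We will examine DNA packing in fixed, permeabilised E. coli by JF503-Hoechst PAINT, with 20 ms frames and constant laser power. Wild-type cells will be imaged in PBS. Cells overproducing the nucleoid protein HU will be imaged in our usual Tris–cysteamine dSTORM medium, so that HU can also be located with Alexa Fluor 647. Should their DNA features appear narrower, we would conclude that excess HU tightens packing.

Reviewer's comment. The two groups sit in different solutions, apparently on the assumption that this matters only to the label that requires one of them. But every dye in a sample experiences the medium, and even one that blinks by binding can change in brightness, probably because its local environment changes. Brighter molecules are located more tightly, which makes the same object look thinner.

Here the medium added for Alexa Fluor 647 also bathes the DNA probe, and is likely to favour the overproducing strain. Identical nucleoids could yield exactly the narrowing that you propose to attribute to HU.

JF503-Hoechst needs no switching buffer, but it gives more photons in 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0 than in PBS, with precision of about 12 nm instead of 18 nm. Please use that recipe for both strains, freshly made and with the pH set after adding MEA. It supports your dSTORM too. There is no need to shield the wild type from thiol-induced blinking, as binding times are similar in the two buffers. Report photons per frame and nearest-neighbour precision for each strain before merging localisations, and compare feature widths only once those agree.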